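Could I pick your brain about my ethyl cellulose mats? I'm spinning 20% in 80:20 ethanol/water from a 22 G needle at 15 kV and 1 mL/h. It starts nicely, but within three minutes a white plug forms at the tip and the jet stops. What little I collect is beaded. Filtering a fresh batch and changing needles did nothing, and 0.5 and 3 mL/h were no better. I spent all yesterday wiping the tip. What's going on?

Your solution is most likely drying at the tip. Ethanol evaporates faster than water, and ethyl cellulose is insoluble in water, so the droplet surface becomes water-rich and precipitates as a white skin. Filtering and new needles can't prevent that, and 3 mL/h is still slow enough to clog.

If porous microfibers suit you, try 100 to 150 mL/h, which probably outruns the drying. Spin downward at 15 kV across 20 cm to a grounded collector, in a fume hood. Step through 10, 30, 60, 100 and 150 mL/h, watching for pump stalls. Expect spinning to worsen before the cone retracts into the needle and the jet steadies. This suits low-viscosity grades (about 10 mPa·s), and your window may differ, so check for separate, bead-free fibers under a microscope.

If that fails, or you need solid fibers or nanofibers, replace the water with a less volatile good solvent. Try 80:20 ethanol/DMAc, keeping 20% polymer, at 0.5 to 1 mL/h, 15 kV and a 15 cm gap. Stir it capped overnight and spin with extraction, since DMAc is a reproductive toxicant. For food use, try ethanol/acetic acid, starting around 70:30.

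The concentration may also be too high for your grade. Put drops of the old and new solutions on a slide. If only the old one quickly whitens, that points to the solvent. If the new one barely flows even in its vial, dilute it to 15%.

The beads may disappear once the jet runs steadily, so judge them after ten uninterrupted minutes. If they persist, raise the polymer content two percentage points at a time. If the fibers land wet, lengthen the gap or, with the slower recipes, lower the flow.

If you must spin ethanol/water slowly, go to 90:10 and use an 18 G needle. The fallback is a gentle stream of ethanol-saturated nitrogen through the outer channel of a coaxial needle. Switch off the voltage before any more wiping, because a spark can ignite ethanol.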